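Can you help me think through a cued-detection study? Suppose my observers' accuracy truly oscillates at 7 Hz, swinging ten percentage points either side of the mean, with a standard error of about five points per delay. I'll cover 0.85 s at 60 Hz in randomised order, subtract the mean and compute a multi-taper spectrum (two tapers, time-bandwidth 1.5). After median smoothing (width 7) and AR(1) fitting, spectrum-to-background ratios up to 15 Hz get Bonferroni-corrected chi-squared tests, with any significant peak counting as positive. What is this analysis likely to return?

If this analysis missed your rhythm, the hidden culprit would most plausibly be the background fit absorbing the peak. You have about 51 delays, giving bins roughly 1.2 Hz apart, and the tapers spread a sinusoid over about three bins. A seven-bin median mostly rejects a peak that wide, and the AR(1) curve is too smooth to follow what remains.

Your oscillation has a variance of 50 squared points against 25 for noise. Concentrated into those bins, it should stand roughly 15 to 20 times above the true noise floor. With about four degrees of freedom and a dozen tests, the Bonferroni threshold is a ratio near four. The background would therefore need inflating about fourfold to hide the peak, whereas I would expect less than twofold.

Bonferroni could also cost you detections compared with false discovery rate correction, but that matters for borderline peaks. Yours should clear either threshold comfortably.

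You will most likely get a positive result, with a significant peak near 7 Hz and a spectrum-to-background ratio of roughly ten or somewhat more. Expect it to span about 6 to 8 Hz, reflecting the taper bandwidth.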